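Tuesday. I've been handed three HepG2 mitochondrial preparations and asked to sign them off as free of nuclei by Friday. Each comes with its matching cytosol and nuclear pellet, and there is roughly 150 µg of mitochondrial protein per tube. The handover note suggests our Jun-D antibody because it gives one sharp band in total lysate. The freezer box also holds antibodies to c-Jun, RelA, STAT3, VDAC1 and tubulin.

What would I conclude if Jun-D appeared in the mitochondrial lane? Nothing about purity, since Jun-D and c-Jun both localize to mitochondria in this line. That sharp lysate band doesn't tell me where the protein sits in the cell. RelA and STAT3 have been reported in mitochondria too, so nothing in the box will do for nuclei.

Could I allow a little Jun-D and flag anything above that? No, I would need to know its normal mitochondrial share, and that isn't established. I need a structural nuclear protein, so today's priority is getting a histone H3 antibody.

Once I have it, my plan is as follows.

1. I'll check how the samples were made. I want about 720 × g for 7 minutes, with just the top 70% of the supernatant carried into a 12-minute spin at 10,000 × g.
2. I'll put 15 µg in every lane, covering all three fractions of each preparation.
3. At around 17 kDa, H3 is easy to lose, so I'll stop with the blue front still visible and transfer onto 0.2 µm membrane.
4. I'll probe for H3, VDAC1 and tubulin, taking short and long exposures. Unless my nuclear lanes are heavy with H3, I'll fix the blot before interpreting it.
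5. I'll pass each tube that has concentrated VDAC1, only slight tubulin, and no more than a barely visible H3 band on the long exposure.
6. If H3 is plain to see, I'll ask for another low-speed spin or a fresh, gentler homogenization.

My sign-off should warn that finding Jun-D later won't overturn a pass, or someone may spin away our small supply chasing it. I'll also record that I haven't tested for ER or other organelles, and that these blots alone can't prove any protein is a mitochondrial resident.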